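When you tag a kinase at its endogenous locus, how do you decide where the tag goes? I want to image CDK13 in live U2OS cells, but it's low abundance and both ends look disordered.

I choose the end that avoids functional features and captures the isoforms I care about, then test it. Disorder at both ends is helpful, since flexible termini often tolerate tags. For CDK13, I'd start at the N terminus, with HaloTag and a 10 to 15 residue glycine-serine linker. The kinase domain is central, but an extension just after it contributes to activity, and early termination of the transcript could leave shorter products unlabelled by a C-terminal tag. Check the start sites and isoforms used in U2OS first. If the GC-rich 5′ end makes editing difficult, go C-terminal.

Halo suits a scarce protein because dyes such as JF646 or JFX650 are bright and photostable, with little cellular autofluorescence in the far red. Try 100 nM for 30 minutes, wash well, and image on a spinning disk, or use HILO with sparse labelling for single molecules. mStayGold is a good alternative for long movies without dye labelling.

Before editing, briefly express both orientations at low levels and compare them with antibody staining. Expect a nuclear signal enriched in speckles, bearing in mind that overexpression can distort this. For the knock-in, use Cas9 RNP cutting within about 10 bases of the insertion site and a donor with 500 to 800 bp arms, altered to prevent recutting. Sort dye-positive cells after about a week, gating against identically stained parental cells. If they are too dim to sort, include a selection marker separated by a 2A peptide.

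Keep two or three clones, sequence the junctions and any untagged alleles, and blot for full-length protein at normal abundance. U2OS is aneuploid, so partial tagging is common. Confirm speckle localisation and cyclin K co-immunoprecipitation, because normal growth alone is weak evidence when CDK12 can compensate.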